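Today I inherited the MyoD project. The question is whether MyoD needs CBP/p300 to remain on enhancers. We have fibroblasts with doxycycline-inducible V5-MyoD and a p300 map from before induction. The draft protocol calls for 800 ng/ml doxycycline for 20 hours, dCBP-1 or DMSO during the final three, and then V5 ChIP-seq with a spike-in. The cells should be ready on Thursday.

What would I conclude from identical tracks? Very little, unless I knew that both samples held equal MyoD. Removing CBP/p300 can push an inducible transgene up, even within hours, and twice the protein binding half as well could look like no effect. The spike-in would not fix that. The rise is known from just one line and the masking is an inference, so I need my own measurement.

Thursday's cells will therefore go to a quantitative V5 blot of nuclear extracts, following the full 20-hour schedule. If the bands differ, I will try a range of doxycycline doses with dCBP-1 and take whichever reproduces the DMSO level. I cannot simply divide afterwards, since binding may saturate or be cooperative.

I will run ChIP at those doses, saving cells to verify both the match and the degradation. I will compare signal separately at p300-rich and p300-poor sites, then cross-check with a catalytic inhibitor and another blot. Only if occupancy survives at equal MyoD will I call CBP/p300 largely dispensable for those three hours.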